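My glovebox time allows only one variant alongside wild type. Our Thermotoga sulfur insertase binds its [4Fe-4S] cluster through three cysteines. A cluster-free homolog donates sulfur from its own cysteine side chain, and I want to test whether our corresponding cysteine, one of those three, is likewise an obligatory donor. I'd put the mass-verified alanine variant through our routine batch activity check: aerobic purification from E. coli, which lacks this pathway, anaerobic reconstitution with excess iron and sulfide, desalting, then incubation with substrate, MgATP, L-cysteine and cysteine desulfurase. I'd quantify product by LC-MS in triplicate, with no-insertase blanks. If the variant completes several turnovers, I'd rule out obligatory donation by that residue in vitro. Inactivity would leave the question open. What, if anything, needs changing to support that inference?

Replacing a cluster ligand could destroy activity simply by destabilising the cluster, which would look just like losing a sulfur donor. You already treat inactivity as inconclusive, though, so this risks an uninformative experiment without undermining a positive result.

Could product appear without the variant making it? Your host lacks the pathway, so a co-purifying E. coli equivalent is not a credible source. The no-insertase blanks cover product arriving with the substrate or formed by the desulfurase and other reagents. Mass verification excludes substantial wild-type contamination, and a 1% trace would need hundreds of turnovers to mimic several by the variant, which you can judge against your parallel wild type.

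Reconstitution is the next concern, because desalting may leave sulfur bound to the protein or cluster, and that could support product formation without fresh delivery from L-cysteine. This would matter if you were identifying the sulfur source. But alanine has no sulfur to give and cannot carry a persulfide, so whichever pool supplies the product, that side chain did not. Several turnovers also exclude a single, noncatalytic transfer.

Finally, the desulfurase could release free sulfide, letting the enzyme bypass a relay it normally uses in cells, or another cysteine could stand in for the missing one. Either would leave room for the wild type to use this residue, perhaps even preferentially. However, a working bypass means that donation is not obligatory under your conditions, which is all you propose to claim.

Nothing needs changing. Run the alanine variant alongside wild type as planned, and if it completes several turnovers, conclude that this cysteine is not an obligatory sulfur donor in vitro.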